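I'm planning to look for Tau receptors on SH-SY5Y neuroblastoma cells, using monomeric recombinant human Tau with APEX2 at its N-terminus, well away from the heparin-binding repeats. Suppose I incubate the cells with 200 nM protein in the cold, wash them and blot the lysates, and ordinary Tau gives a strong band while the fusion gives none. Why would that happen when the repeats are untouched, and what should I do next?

APEX2 at the N-terminus can abolish monomeric Tau's binding to these cells, despite its distance in sequence from the repeats. The reason hasn't been established. The enzyme might cover a membrane-binding region near that end, or it might change Tau's overall conformation. The preparation could also be defective. Your blot wouldn't distinguish these explanations, but the sensible construct is the same for all three.

First, run the stock on a gel to check that the fusion is intact. Then make Tau with APEX2 at the C-terminus, a fusion that binds efficiently and dose-dependently.

Test it alongside untagged Tau and free APEX2, each at 200 nM for 30 minutes at 4 °C. Wash cold, and blot the retained protein next to the inputs and untreated cells. Even a good band won't prove that the fusion keeps Tau's exact affinity or every partner.

Set the N-terminal construct aside, because a bait that doesn't bind can't label receptors. Start the search once the replacement binds like untagged Tau and above free APEX2.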